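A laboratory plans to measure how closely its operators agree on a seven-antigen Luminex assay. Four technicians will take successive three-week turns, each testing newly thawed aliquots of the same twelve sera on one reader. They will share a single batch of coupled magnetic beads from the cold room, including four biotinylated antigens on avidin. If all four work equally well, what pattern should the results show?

Each person inherits an older preparation than the last. Unless a biological mixture has been stabilised, reactions within it can continue in the cold, gradually replacing what was there at the start. In iced mouse blood, for example, plasma arginine can plunge within hours while ornithine accumulates, probably because an enzyme goes on converting one to the other.

Here the sera are protected, but the bead-bound antigens stand for twelve weeks. Stable ones should agree at least through the early turns. Less stable ones, most likely among the biotinylated four, may trend upward or downward, probably because the proteins are altering. Since operator and bead age advance together, the assay would look less reproducible than it is, and the last technician might be sent for needless retraining.

The solution is to freeze single-use aliquots at −80°C directly after coupling, loading and blocking, because these beads tolerate one freeze-thaw without glycerol. Suspend each bead region in PBS at pH 7.4 containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide, and dispense 60,000 beads per plate. After 24 hours, have one person compare thawed and refrigerated sets on triplicate serum dilutions. Variation between them should be below about 10% for each antigen. Every technician then starts each run with a newly thawed set.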